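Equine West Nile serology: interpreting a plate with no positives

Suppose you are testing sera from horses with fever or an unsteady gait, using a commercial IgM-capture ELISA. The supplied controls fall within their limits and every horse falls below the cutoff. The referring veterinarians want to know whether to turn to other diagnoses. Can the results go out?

**Possible problem.** The horses may lack specific IgM, but this plate alone does not establish that. In one chikungunya capture kit, the controls give signal without antigen or detection antibody, and lots with weak detection antibody miss true positives in valid runs. My bet is that those controls are biotinylated IgM that picks up the streptavidin-enzyme directly. For your equine kit, a similar blind spot is a suspicion to check.

**Steps.**

1. Obtain horse serum confirmed as West Nile IgM-positive by an independent assay. I'd start by trying one that is weak but comes up positive every time.
2. Repeat the plate with that serum, and include it in all future runs. These few wells matter most, since they depend on every reagent a sick horse's sample needs.
3. If it does not read positive, hold the negatives regardless of the kit controls. Retest with a different lot or assay.
4. If it does read positive, check the lot's range, because an assay can recognize one serum and overlook most others. You could use 8 to 10 known horse sera, one negative and the rest graded from weak to strong. That is enough for a screen, though too few to put a figure on sensitivity. Repeat it whenever the kit, lot or a component changes.
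5. Find out what the supplied controls cover. Set them up alongside a confirmed weak positive with everything present, with antigen left out, and with detection antibody left out. Any control that survives an omission which silences the serum is blind to that reagent. One that loses its signal does monitor that step.
6. If a lot fails, one thing I'd try is borrowing reagents from a good lot, one at a time, and watching for the serum's signal to return.

**Decision.** Tell the veterinarians that results are pending. Send negatives once the lot has detected the graded positives and both the horse serum and kit controls pass on the same plate as the patients.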